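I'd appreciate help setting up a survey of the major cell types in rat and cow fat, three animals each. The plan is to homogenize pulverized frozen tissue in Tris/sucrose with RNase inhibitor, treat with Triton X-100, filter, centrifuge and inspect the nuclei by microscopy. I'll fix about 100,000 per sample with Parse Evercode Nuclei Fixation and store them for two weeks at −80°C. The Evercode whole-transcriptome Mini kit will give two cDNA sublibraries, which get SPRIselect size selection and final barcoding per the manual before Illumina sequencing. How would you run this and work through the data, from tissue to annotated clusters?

Let's start with the tissue. Mature adipocytes are too large and fragile for whole-cell methods, so nuclei from frozen fat suit this survey. Lipid carryover could cause clumping and losses, but fat floats while nuclei pellet, and microscopy lets us catch a dirty preparation before fixation. The Mini kit profiles roughly 10,000 nuclei in total, so fixing 100,000 per sample leaves ample margin.

At the library end, we might worry about adapter dimers, which cluster efficiently and consume reads. They are much shorter than the roughly 400 to 500 bp library, however, and the SPRIselect steps are designed to remove them. Residual dimers lack valid cell barcodes, so they cost depth without creating false cell types. Enough to compromise this survey should be obvious on a fragment trace, and we would repeat the cleanup only if that peak appeared.

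So we can run it as planned. We keep everything cold, remove the fat layer, move the resuspended pellet to a clean tube, and count intact single nuclei before fixing and freezing slowly. After thawing, we recount and give each animal its own first-round wells, aiming for roughly 1,500 nuclei each. A type making up 5% then contributes about 75 per animal. We index the two sublibraries separately, check their traces and sequence to roughly 20,000 to 50,000 read pairs per nucleus. With the Parse pipeline, we assign samples by well, map to the appropriate genome with intronic reads included, and combine sublibraries. We filter poor nuclei and doublets per sample, assess ambient RNA, then normalize and cluster each species separately. Finally, we annotate adipocytes (PLIN1, ADIPOQ), progenitors (PDGFRA, DCN), endothelium (PECAM1, VWF), mural cells (RGS5, ACTA2), macrophages (MRC1, F13A1) and T cells (CD3E, SKAP1), check their representation across animals, and compare species through one-to-one orthologues.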